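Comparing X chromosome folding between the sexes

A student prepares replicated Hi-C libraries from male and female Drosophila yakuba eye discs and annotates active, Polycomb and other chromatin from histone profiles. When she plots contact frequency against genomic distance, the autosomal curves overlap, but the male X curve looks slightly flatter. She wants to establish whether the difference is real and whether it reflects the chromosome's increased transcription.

Hi-C reads arise when nearby DNA segments are ligated. In flies, two-copy chromosomes lie paired, so reads come from within and between homologs. The inter-homolog share grows with separation, and merely subtracting it would steepen the curve. Yet a lone fibre also refolds, probably because it is more flexible, and simulations predict a flatter curve with chromatin states unchanged. Neither matched coverage nor phased cis reads controls for this.

First, establish the shift.

1. Downsample raw cis counts to equal coverage. Balance each chromosome separately at 25 kb resolution, omitting the first two diagonals.
2. Fit log P = a + b log s to the median signal P at each separation s, beginning with 50–375 kb and checking linearity.
3. Compare the male X's departure from the autosomes with differences among autosomes and with the female X. Expect a slope roughly 0.1 less negative, and confirm it across replicates and normalizations.

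Next, give pairing its own control.

4. Model self-avoiding, semiflexible chains of 10 kb beads labelled by state. Begin with 105 nm beads, 1.5 kT bending rigidity, −0.1 kT same-state contact energy and 0.009 bp/nm³ density.
5. Start paired homologs together, tethering about 100% of active, 75% of Polycomb and 50% of other beads, unless you have your own estimates.
6. Start unpaired copies apart without tethers, change nothing else, and rerun the dynamics. This step captures the refolding that subtraction misses.
7. Sample a few hundred trajectories, count contacts within 160 nm, and fit slopes as above.
8. Split measured and simulated curves by state. Unpairing should shift all states similarly, whereas active chromatin decays slowly even when paired. Flattening shared by inactive chromatin is thus consistent with lost pairing.

Both causes probably contribute. The pairing estimate rests on one whole-chromosome model, with flexibility inferred rather than measured, so check how it changes across plausible parameters.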